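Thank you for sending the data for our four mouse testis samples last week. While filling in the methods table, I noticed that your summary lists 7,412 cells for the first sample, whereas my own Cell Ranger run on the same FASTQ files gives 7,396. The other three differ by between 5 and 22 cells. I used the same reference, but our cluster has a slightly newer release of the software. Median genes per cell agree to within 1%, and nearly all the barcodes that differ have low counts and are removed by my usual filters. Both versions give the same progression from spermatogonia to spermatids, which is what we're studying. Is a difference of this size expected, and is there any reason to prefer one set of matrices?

Yes, a difference of that size is expected, and there is no scientific reason here to prefer either set. Sixteen cells out of about 7,400 is roughly 0.2%. Cell Ranger releases make small changes to read processing and cell calling, which mostly affect barcodes near the boundary between cells and empty droplets. That fits the low counts you see, and your filters remove nearly all of them anyway.

I would use your own matrices, since you can rerun them on your cluster and process any future samples identically. If your analysis is already well advanced on ours, keeping those is equally reasonable. Just use the same release for all four samples.

For the methods table, take the cell counts from whichever run you analyse, and give the exact Cell Ranger version, the reference, whether intronic reads were included, and the numbers of cells before and after filtering. The web_summary.html file for each sample records the run details and is worth keeping with the matrices. With median genes agreeing within 1% and the same progression from spermatogonia to spermatids, no further comparison is needed.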